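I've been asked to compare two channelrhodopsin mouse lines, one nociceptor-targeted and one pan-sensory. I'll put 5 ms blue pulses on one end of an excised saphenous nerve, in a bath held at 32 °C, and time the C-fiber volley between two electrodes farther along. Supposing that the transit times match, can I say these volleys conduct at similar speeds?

Temperature is the usual worry with conduction, but the bath fixes that.

What gives me pause is judging two populations alike from a sudden stimulus alone. Firing everything together may conceal interactions that gradual recruitment would allow. In paw withdrawal, such lines can resemble each other under pulses yet differ sharply in latency and consistency under ramps, possibly because touch input gets a chance to inhibit nociceptive signaling. That is why behavioral comparisons need both waveforms.

But such masking needs a response built from combined inputs, and my nerve has no spinal cord attached. I'm timing spikes that have already been launched, between two points on the same axons. Matching times would support similar conduction speeds. I'll use the pulses as planned, divide electrode spacing by transit time, and compare the lines with one value per mouse.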